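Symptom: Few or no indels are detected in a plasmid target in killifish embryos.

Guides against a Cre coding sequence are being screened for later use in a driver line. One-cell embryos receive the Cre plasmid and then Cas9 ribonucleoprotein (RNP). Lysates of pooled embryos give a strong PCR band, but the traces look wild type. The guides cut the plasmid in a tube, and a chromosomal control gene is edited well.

Likely cause: Cutting and repair occur mainly in nuclei, whereas the lysate also contains cytoplasmic plasmid that is probably unedited. PCR amplifies both, which hides the indels. Extra washing cannot remove plasmid inside cells, and cutting in a tube predicts embryo editing poorly.

Remedy: Repeat with about twice the RNP dose used for genomic targets, still injected separately, and extract DNA from nuclei only.

1. Homogenize 20 washed, dechorionated embryos in 20 µL of ice-cold 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6.
2. Centrifuge at 10,000 × g for 8 minutes at 4°C, and remove the supernatant.
3. Resuspend in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and centrifuge cold at 5,000 × g for 8 minutes. Do this twice.
4. Digest the pellet with proteinase K, inactivate it, amplify with backbone primers and run TIDE.

Verification: Support is slim and comes only from 24-hour zebrafish. Clone your control gene's target and measure both versions in the same nuclei. Expect somewhat lower plasmid editing. Genomic editing alone suggests cytoplasmic carryover or too little RNP.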